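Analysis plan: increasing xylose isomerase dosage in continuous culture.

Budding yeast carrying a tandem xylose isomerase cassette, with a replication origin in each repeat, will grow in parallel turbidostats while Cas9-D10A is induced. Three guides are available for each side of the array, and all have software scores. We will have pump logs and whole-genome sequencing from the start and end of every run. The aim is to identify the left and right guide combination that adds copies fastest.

Gains in read depth arise when replication forks break at nicks and restart out of register, adding repeats. The effects of two flanking nicks do not add predictably. Two strong guides can underperform or fail, whereas a moderate or almost inactive guide can multiply a strong partner's effect. We will therefore build the comparison around unequal pairs.

1. We will first rank all six guides by solo expansion in the finished strain. Software scores predict this poorly, and a target's strength can change with its position.
2. The primary pair will combine the strongest guide with an opposite-flank guide having roughly a third to half of its rate. We will also test a weak partner and, if available, a strong one. No guide will be excluded merely for doing little alone.
3. Each pair, its single guides and a no-guide control will be induced in at least three independent vessels for about three days.
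4. Mean copy number will be depth over a single-repeat reference divided by depth over single-copy regions of the same haploid genome.
5. At constant density, generations will equal pumped volume / (culture volume × ln 2). The rate will be (final copies − initial copies) / generations.
6. Synergy will be the pair's rate divided by the sum of its solo rates. We will test the interaction by two-way ANOVA, with the presence of each guide as a factor, correcting for multiple comparisons.
7. We will select the pair by absolute rate, because small denominators inflate synergy. If expansion stalls, we will try weakening one side.
8. Long reads will confirm tandem structure. Final clones will be chosen by xylose use, which need not peak at the highest dosage.

The evidence for unequal pairing covers few pairs on two yeast arrays and establishes no optimal ratio. Our partner comparison will check whether it holds here.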